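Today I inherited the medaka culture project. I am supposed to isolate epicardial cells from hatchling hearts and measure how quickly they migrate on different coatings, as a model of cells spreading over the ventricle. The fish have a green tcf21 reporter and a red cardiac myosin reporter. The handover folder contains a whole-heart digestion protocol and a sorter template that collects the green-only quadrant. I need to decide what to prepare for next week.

I need ventricular cells, so I should know what that template throws away. Larval zebrafish have ventricular epicardial cells that glow faintly with the muscle reporter, and losing them probably skews a sort toward the outflow tract. I cannot assume medaka do the same. I'll take sensitive confocal sections through intact hatchling hearts and score each region for red within green cells, plane by plane. If ventricular epicardium shows both colors, I'll widen the gate to culture those singlets too. If it shows only green, the template stands.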